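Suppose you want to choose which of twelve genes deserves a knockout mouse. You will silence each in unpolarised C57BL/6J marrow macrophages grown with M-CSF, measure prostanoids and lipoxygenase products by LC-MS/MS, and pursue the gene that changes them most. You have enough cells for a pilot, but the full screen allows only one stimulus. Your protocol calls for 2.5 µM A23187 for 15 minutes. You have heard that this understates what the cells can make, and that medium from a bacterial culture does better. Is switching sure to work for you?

It is the right default, but results differ between labs, so you will need that pilot. In these macrophages, 3 hours with 1% Staphylococcus aureus-conditioned medium gives substantially more cyclooxygenase and lipoxygenase product overall than your ionophore pulse. That matters when you rank genes, since you cannot measure a fall in a mediator that barely clears the blank. Perhaps bacterial factors keep the cells active for longer, though the extra time alone or a poorly chosen ionophore dose could also account for the gap.

Here is one workable preparation. At biosafety level 2, shake strain 6850 in brain heart infusion broth for 18 hours at 37 °C. Spin at 3,400 × g for 10 minutes and pass the supernatant through a 0.22 µm filter. Make enough for all twelve genes, so that you never change batches.

Give each well 15 µL in 1.5 mL PBS containing 1 mM calcium chloride. Vehicle wells get 1% uninoculated broth, and a cell-free blank tells you what the medium itself contributes. After 3 hours, transfer the supernatant into 3 mL ice-cold methanol containing deuterated standards, and measure the viability of the cells. Leave the samples at −20 °C for more than 2 hours, then spin at 1,200 × g for 10 minutes at 4 °C. Add 8 mL water at pH 3.5 to the supernatant, extract on C18, and run your panel.

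Now for the pilot, which is the part to remember. Take cells from at least three mice of one sex. Divide each animal's cells between 2.5 µM A23187 and 1% conditioned medium, and run both for 15 minutes and for 3 hours, with matching controls. Subtract the blanks and compare each stimulus at its best. If ionophore equals or exceeds the medium for your target mediators and leaves the cells viable, use ionophore. Otherwise, screen your genes with conditioned medium for 3 hours.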